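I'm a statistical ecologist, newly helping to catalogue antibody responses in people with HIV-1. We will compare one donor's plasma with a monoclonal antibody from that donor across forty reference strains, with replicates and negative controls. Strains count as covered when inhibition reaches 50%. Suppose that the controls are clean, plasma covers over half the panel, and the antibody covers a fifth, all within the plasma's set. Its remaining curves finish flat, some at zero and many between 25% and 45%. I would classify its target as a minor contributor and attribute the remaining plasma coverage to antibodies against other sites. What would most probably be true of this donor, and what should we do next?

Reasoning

What does a flat curve at 35% mean? A merely weak antibody should still be climbing at the highest dose. A plateau suggests that it recognizes the strain but can stop only part of the infection. Could that be noise? Replicates and clean controls make this unlikely across many strains. Could antiretroviral drugs inflate the plasma's coverage? I would dismiss that if the controls include an unrelated viral envelope.

Is each virus stock really uniform? No. The cells that produce it also attach sugars to its envelope, and they do so unevenly. Envelope shape varies too. An antibody that needs one sugar pattern or shape can neutralize some particles and leave their genetically identical neighbors untouched. The 50% cutoff then scores this real recognition the same as none.

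Does the monoclonal represent everything the donor makes against that site? I doubt it. Cloning picks one member of a family of related antibodies. Its relatives can bind the same site while tolerating different sugars. Together they could push those partial plateaus well past 50%. The antibody's coverage sits inside the plasma's, which fits this reading, though it would also fit yours. The plateaus are what tip me.

So I think this target probably accounts for much more of the plasma's breadth than a fifth of the panel, and possibly most of it. I am moderately confident. Other sites may still matter, especially for strains at zero.

I would hold off on the minor label and record plateau heights as their own outcome. Then I would map the plasma directly. Deplete it with an envelope protein that displays the site, alongside a matched protein with the site disrupted, and retest the plateau strains. If only the intact protein removes their neutralization, look for the antibody's relatives before looking for other targets.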